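A rule written for typical positives makes its mistakes among the atypical ones. Nanopore methylation analysis offers an example. Requiring several confident calls per site sounds impartial, but it disproportionately strips out sites in promoters and CpG islands, probably because some give uncertain signals read after read. The loss becomes apparent when discarded sites are counted by sequence context.

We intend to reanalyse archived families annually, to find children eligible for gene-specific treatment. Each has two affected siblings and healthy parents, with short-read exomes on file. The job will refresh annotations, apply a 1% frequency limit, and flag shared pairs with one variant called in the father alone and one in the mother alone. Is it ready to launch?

Demanding a successful call in each parent will likewise penalise places where calling is difficult. Our equivalents of the promoter sites are homopolymers and other repeats, where slippage and ambiguous alignment can hide a carrier. One lost call here can cost the whole gene, and the same eligible children would be passed over every year. Counting losses won't identify those children, so we need individual review.

1. Select on the siblings alone, keeping any gene with at least two shared rare heterozygous variants.
2. Add parental genotypes to phase and prioritise.
3. Treat a variant found in neither parent as a possible missed call, and check their alignments for alternate reads, depth and nearby indels before dismissing it.
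4. Establish segregation by Sanger sequencing before referral.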